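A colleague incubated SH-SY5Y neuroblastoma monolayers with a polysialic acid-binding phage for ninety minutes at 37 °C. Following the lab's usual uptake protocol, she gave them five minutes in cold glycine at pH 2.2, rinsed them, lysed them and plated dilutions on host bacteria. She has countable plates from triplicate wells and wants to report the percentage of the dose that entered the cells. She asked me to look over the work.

Reported as it stands, that percentage could credit the cells with phage that never left their surface. Glycine can strip this phage incompletely, and a small remnant of a large bound pool can rival the whole internal pool. The acid may also have damaged the cells. A gentler pH is unlikely to remove more, and proteases give only partial inactivation.

I recommend repeating the experiment with soluble receptor to displace the phage. She should rinse twice with medium, then use three fresh five-minute changes of medium containing 1 mg/mL polysialic acid in the 37 °C incubator. After five PBS rinses, she should trypsinize briefly, pellet the cells and wash them twice more. One set is then lysed, while a matched set stays intact. Uptake is the lysed titer minus the intact titer, divided by the dose.

If the intact cells yield more than a small share of the plaques, she should add rounds or competitor. The case against acid is qualitative, so it is worth comparing both treatments on cells loaded at 4 °C, where nothing should have entered.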